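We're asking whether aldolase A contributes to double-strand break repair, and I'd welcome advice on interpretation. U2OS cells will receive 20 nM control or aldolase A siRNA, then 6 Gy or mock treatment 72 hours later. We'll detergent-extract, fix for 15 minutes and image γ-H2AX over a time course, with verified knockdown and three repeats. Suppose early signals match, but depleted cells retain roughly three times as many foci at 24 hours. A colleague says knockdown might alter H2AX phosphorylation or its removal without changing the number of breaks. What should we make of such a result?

Let's follow a depleted cell. For three days it loses a glycolytic enzyme, and perhaps divides more slowly. Then 6 Gy gives it roughly 200 double-strand breaks. Within minutes its kinases mark the surrounding chromatin, and over hours it rejoins the ends and clears the marks. Detergent finally washes out soluble protein, but γ-H2AX sits in nucleosomes, so brief, cold extraction and fixation should preserve what was there.

Could the cell repair normally yet keep the marks, as our colleague suggests? Matching early signals argue against a large change in phosphorylation, provided the images aren't saturated. They don't test removal, but to explain a threefold excess, about two thirds of the late foci would have to sit on DNA that is already mended. That needs a substantial, lasting failure of clearance, which several phosphatases and histone exchange share. Energy shortage could slow exchange, but the phosphatases need no ATP, and nothing here points to a selective clearance defect. It is possible, but less likely than a small pool of lingering breaks.

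We should also ask what state the cell has reached by 24 hours. If it has arrested in G2, it has twice the DNA of a G1 cell, but even a complete shift would give only about twofold on that basis. Replication stress or dying cells could add signal, so we subtract each group's mock counts, exclude pan-nuclear staining and compare nuclei of similar DAPI content.

We should therefore read the result as good evidence that aldolase A supports timely resolution of radiation damage, most likely because depletion slows break repair. It wouldn't distinguish action at the break from metabolic support. The experiment can go ahead as planned, and a repair reporter or chromosome-break count would be the natural follow-up to confirm the defect independently of H2AX.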